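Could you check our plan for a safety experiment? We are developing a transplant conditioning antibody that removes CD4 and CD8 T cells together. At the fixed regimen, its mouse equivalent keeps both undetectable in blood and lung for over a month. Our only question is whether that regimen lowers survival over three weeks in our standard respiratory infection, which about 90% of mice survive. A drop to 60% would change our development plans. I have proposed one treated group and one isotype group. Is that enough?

Yes, two groups will answer that. Separate CD4 and CD8 depletions matter when someone uses the loss of both to decide whether either subset has a role. A partial response can be worse than none, so a reassuring combined result can hide subset effects. That pattern appears in some settings and not others, and anyone asking about subsets should check it with four groups. Your regimen removes both for the whole observation period, and its net effect is exactly what you need to know.

1. Randomize mice to the regimen or isotype, balancing sex and age and spreading treatments across cages. Run the groups together so that they share the same conditions.

2. Allow roughly 40 mice per group. That gives at least 80% power to distinguish 90% from 60% survival at a two-sided threshold of 0.05.

3. Set aside a few additional mice to confirm that both subsets remain absent from the lung during infection, including near the end of follow-up.

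4. Record weight and clinical condition daily. Have someone unaware of treatment apply the approved humane endpoints, and count those euthanasias as events.

5. Compare the curves with one log-rank test at 0.05. You have a single primary comparison, so it needs no correction.

6. Report treated minus control survival at three weeks with a 95% confidence interval. Its approximate standard error is √[S1(1−S1)/n1 + S0(1−S0)/n0], using each group's surviving fraction and size. Use a score-based interval if deaths are few.

7. Measure lung virus at the end and compare weight recovery, because treated animals could live yet clear the infection poorly. State that these late data cover survivors only.

If the interval excludes a loss of 30 percentage points, the regimen meets your survival criterion in this model. Describe the finding as the effect of the regimen, and go ahead with your design.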